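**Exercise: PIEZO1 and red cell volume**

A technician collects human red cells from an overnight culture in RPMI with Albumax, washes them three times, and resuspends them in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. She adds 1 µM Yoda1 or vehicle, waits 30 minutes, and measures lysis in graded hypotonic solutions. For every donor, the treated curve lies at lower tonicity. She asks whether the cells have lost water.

The solution present during treatment determines how long to wait. When cells receive this dose in RPMI with Albumax, detectable dehydration takes around six hours, probably because calcium is scarce. These cells met the drug in saline containing 2 mM calcium, where half an hour is enough.

Analyse the curves in the ordinary way. Fit a four-parameter sigmoid to each, read the tonicity at half-maximal lysis, and subtract each donor's vehicle value from the treated value. The negative differences indicate dehydration, and no longer incubation is needed.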